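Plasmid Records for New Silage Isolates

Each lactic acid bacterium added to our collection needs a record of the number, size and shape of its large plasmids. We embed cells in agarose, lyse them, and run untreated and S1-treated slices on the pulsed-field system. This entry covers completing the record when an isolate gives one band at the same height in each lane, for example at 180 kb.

1. Enter "at least one plasmid, approximately 180 kb, possibly linear; co-migration not excluded." A circle held in the untreated well can join the visible band after S1, making two plasmids look like one.
2. Sequence the isolate and investigate all unplaced contigs, because deep coverage alone does not separate replicons.
3. Run outward PCR on candidate circles and sequence the products to verify closure.
4. Prepare one unique probe per replicon and check for cross-hybridization, because shared sequences would confuse their identities.
5. Blot both lanes, always including the wells. This is the decisive step for overlap: a retained circle's signal moves from well to band with S1, while a freely migrating plasmid marks both bands.
6. Digest with a single cutter well away from any putative ends, since some circles also band untreated. A circle gives one full-length product. A linear plasmid gives two shorter products, although your probe may detect just one.
7. Match every validated replicon to the gel before finalizing the count. Linear plasmids can assemble short, so unequal contig lengths do not rule out overlap.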